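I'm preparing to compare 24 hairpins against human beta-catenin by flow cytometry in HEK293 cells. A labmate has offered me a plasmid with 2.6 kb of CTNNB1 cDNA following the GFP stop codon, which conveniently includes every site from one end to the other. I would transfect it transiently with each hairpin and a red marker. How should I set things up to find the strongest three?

Your readings will come from GFP made despite each hairpin's attack on the reporter message. With 2.6 kb attached, even strong hairpins can leave plenty, especially those binding far downstream, so the borrowed plasmid could pick the wrong winners.

Use it as a PCR template instead. Amplify overlapping stretches of around 400–650 bp and build one reporter per stretch, immediately behind GFP's stop codon. Test each hairpin on its own stretch, with separate empty-vector controls for each reporter. Rank those red-normalised results, then check your leading three against cellular CTNNB1 mRNA.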